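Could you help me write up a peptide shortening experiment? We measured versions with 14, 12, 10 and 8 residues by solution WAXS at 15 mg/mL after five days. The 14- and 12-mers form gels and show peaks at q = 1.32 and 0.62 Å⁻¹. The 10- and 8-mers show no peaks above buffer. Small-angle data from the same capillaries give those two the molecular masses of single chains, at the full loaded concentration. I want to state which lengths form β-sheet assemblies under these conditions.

The natural first move is to place the boundary where the strand reflection disappears, and here that is correct.

That reading can fail when a peptide still forms fibrils but packs them in a way that suppresses the 4.8 Å peak, sometimes leaving a possible stacking peak near 6 Å. Your two shorter peptides, however, are accounted for as single chains in the very samples used for WAXS. There is no appreciable population of fibrils whose packing could hide a reflection.

Go ahead with the standard analysis. Subtract the buffer and apply d = 2π/q. For the 14- and 12-mers, assign 4.8 Å to the separation between strands and 10.1 Å to the separation between sheets. Plot all four curves on a common intensity scale, and show the small-angle masses beside them.

State that twelve residues is the shortest tested length that forms β-sheet assemblies at 15 mg/mL after five days, while the 10- and 8-mers remain monomeric. Include your buffer and temperature, and mention that you did not test an 11-mer.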